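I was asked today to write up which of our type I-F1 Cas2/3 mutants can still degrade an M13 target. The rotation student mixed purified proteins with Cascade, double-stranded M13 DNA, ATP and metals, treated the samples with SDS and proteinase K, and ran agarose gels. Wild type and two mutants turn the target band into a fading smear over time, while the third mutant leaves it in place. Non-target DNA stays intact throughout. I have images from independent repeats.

People usually equate loss of M13 signal with nuclease activity, which goes wrong with plaques because I-F1 Cascade can suppress the phage just by binding. With plaque data, I would want plasmid transformations and a Cascade-only baseline. But these gels show the DNA itself, stripped of protein, and binding cannot turn it into fragments. I can read them at face value. I'll divide the remaining full-length DNA by its starting amount, compare time courses with wild type, and report that two mutants degrade the target while the third shows no detectable degradation.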